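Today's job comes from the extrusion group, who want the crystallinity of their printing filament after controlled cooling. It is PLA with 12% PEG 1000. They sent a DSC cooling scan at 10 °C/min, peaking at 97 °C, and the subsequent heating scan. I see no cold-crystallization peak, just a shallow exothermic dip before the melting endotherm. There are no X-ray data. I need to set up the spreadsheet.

First I need a denominator, and that means choosing a crystal form. My reflex is α′, given the sub-100 °C peak and the dip. But that temperature rule belongs to neat PLA, and PEG moves α formation downward. The dip only tells me that some α′ existed by the time the sample was nearly melting. It could have accumulated on the way up, too gradually to make a peak.

So I will treat the scans separately, with α for cooling and α′ for anything gained afterward. In J/g, with T in °C, Δhα = 45.7 + 0.74T − 0.0011T², and Δhα′ is 24.8 lower. At 97 °C that is 107 against 82, so my reflex would have multiplied the answer by about 1.3.

I will integrate from the melt against the liquid heat capacity baseline to get H(T) per gram of actual PLA. The cooling maximum of H/Δhα is Xα, the number they want. Reheating adds (H − XαΔhα)/Δhα′ until conversion.

At 12% PEG this assignment is an inference. I will say so and request diffraction on an identically cooled piece.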